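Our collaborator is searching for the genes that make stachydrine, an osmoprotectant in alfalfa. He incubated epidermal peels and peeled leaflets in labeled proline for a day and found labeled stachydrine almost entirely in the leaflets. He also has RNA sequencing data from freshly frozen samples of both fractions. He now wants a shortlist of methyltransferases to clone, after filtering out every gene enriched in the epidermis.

Signals like these record only the product that a tissue both made and retained during its day in medium. An empty peel could therefore be a producer that leaked, degraded its product or died. Lupin epidermis loses nearly all its alkaloids within hours of incubation, and if alfalfa is similar, his filter could discard the very genes he wants. That similarity is uncertain, but he can test it by comparing unlabeled stachydrine in fresh and incubated peels.

The shortlist should wait for a feeding of whole detached leaves through the petiole, with unlabeled proline as the control. He should take at least three leaves at each of several times across 24 hours, including early ones, and only then peel and freeze them. For each fraction he needs labeled proline, labeled stachydrine and unlabeled stachydrine, normalized to mass and an internal standard.

The likely source leads in both amount and percentage of labeled product without merely receiving more precursor. Once early mass spectrometry imaging supports that location, he can rank the methyltransferases enriched there.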